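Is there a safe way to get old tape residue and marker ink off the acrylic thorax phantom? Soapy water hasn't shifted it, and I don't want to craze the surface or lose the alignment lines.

Yes, use a little mineral oil or baby oil for the tape residue and a plastic polish for the ink. Avoid acetone, alcohol wipes, glass cleaner and citrus adhesive removers, which can craze acrylic, especially around machined holes and glued joints.

1. Photograph the alignment lines and remove any inserts. Work around the lines, since even engraved ones may have paint that lifts, and test each product on a hidden spot.
2. Leave oil on the residue for 10 to 15 minutes, then roll it off with a fingertip or microfibre cloth. Keep it away from chamber cavities and porous lung material.
3. If the glue won't move, wipe briefly with odourless mineral spirits on a cloth and wash it off straight away.
4. Rub the ink lightly with an acrylic polish such as Novus No. 2, staying clear of the lines because it is mildly abrasive. A soft white vinyl eraser gives better control close to them.
5. Finish with lukewarm soapy water, rinse with a damp cloth and blot dry.

Skip blades and melamine sponges, which scratch or haze the surface. If a faint ink shadow remains, I'd leave it, as it won't affect your measurements. For future setups, put your marks on low-tack tape and peel it off the same day.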